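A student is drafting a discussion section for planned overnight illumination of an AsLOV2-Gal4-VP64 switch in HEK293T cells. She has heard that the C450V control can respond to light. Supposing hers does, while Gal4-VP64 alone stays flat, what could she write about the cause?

Writing "C450V still switches" would present a possibility as fact. The mutation prevents the cysteine-flavin adduct, but flavin still absorbs light. Conformational change without the adduct is therefore possible, as is, less likely, local flavin-mediated damage. Either would alter reporter output, so she can report an AsLOV2-dependent response of unresolved cause. Both disqualify the control.

Since labs get differing results, she should test Q513L beside C450V in her construct under her actual exposure, and call a mutant locked only if its lit and unlit outputs both match the parent's dark output.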